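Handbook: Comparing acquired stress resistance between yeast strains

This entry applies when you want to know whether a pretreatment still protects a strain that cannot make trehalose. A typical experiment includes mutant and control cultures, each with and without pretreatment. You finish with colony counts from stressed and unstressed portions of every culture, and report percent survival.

These counts come from cells that survived both stress and serial dilution. PBS itself can kill trehalose mutants, apparently osmotically.

1. Hold every sample type in PBS, medium and 1 M sorbitol for 20 minutes, then plate. Losses are too poorly characterized to predict.
2. Divide by the medium counts to expose unequal losses, which normalizing to unstressed cells cannot cancel.
3. Dilute and wash all strains in sorbitol if recovery is good, because it provides osmotic support.
4. Repeat unvalidated PBS experiments before calling trehalose dispensable, since handling losses can mimic protection.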